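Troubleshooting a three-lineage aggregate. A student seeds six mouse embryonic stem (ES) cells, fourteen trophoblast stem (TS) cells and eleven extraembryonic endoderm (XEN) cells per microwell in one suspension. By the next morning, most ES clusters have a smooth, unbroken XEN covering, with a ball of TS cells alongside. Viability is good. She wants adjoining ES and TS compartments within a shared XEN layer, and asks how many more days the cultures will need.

The telling detail is that XEN has sealed the ES cluster after only one day. Successful aggregates normally have incomplete coverage at this stage. XEN grips ES more strongly than TS does, and eleven cells can occupy the whole surface before TS attaches. Waiting is unlikely to help, because cells lose mobility and sorting largely finishes within 24 hours.

She should reseed with fewer XEN cells. About five usually leave room for an ES–TS junction, after which XEN can spread around both compartments.

1. Hold ES at six and TS at fourteen, and compare 3, 5, 8 and 11 XEN cells.
2. Stain for all three lineages on days 1 and 3.
3. Record whether ES touches TS, and whether XEN encloses both or only ES.
4. Select a dose that retains the junction and gives full coverage by day 3.

Even with suitable numbers, only around one wild-type aggregate in seven may be correct. The cutoff is poorly defined and laboratories disagree about the effect, so she should confirm it in repeat seedings.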